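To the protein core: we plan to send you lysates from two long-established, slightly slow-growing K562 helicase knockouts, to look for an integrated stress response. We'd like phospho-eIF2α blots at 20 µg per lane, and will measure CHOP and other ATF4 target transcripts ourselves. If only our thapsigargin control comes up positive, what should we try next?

Your cells face a constant burden, and signals often shrink under those conditions, probably through adaptation. Even the chromium content of cells continually fed chromate can fall below its first-day level, though that is unexplained. Your permanent knockout could similarly look innocent.

Persistent, weak activation can slip past all those markers, and thapsigargin demonstrates only that they catch big responses. The limited evidence points to ATF4 translation as the next measurement. Build a red reporter with ATF4's upstream open reading frames, plus GFP on a second, identical promoter, and run flow cytometry on four separate days. Look for red/GFP above parental levels in both clones, reversed both by 500 nM ISRIB for 24 hours and by re-expressing the helicase.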